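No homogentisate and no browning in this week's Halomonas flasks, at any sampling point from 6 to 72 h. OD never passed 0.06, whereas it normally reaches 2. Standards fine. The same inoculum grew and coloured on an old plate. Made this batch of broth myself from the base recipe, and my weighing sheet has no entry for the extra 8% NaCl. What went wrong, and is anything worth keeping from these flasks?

The missing NaCl is almost certainly the cause. Many Halomonas strains barely grow without added salt, and at OD 0.06 there were too few cells to make detectable homogentisate or pigment. Your standards and plate show that the assay and inoculum are fine.

Remake the broth with the extra 80 g of NaCl per litre, dissolving it before making up to volume, and check the pH. Inoculate from a fresh preculture in salted medium. You can confirm the cause while that gets going:

- The quickest check is to compare the leftover broth with a good batch on a conductivity meter or refractometer. An 8% difference in salt will be unmistakable.
- For a growth test, inoculate the suspect broth with and without 0.8 g of sterile NaCl per 10 mL, alongside the new batch. Growth restored by salt within a day or two settles it.
- If only the new batch grows, something else was wrong with the old one, most likely its pH or another omitted ingredient.
- If none grows, check the incubator temperature and try freshly rinsed flasks with colonies from the plate.

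The flasks aren't worth keeping for the time course. Adding salt now might revive some cells, but after 72 h of osmotic stress the timing and yield wouldn't be comparable with your other runs. Save a few millilitres for the salt check and discard the rest. Keep the readings, labelled as a failed run with suspected salt omission, since they say nothing about how salt affects pigment production itself. Unused sterile broth can be rescued by adding the salt and filter sterilising it, which is fine for precultures.

On the repeat, check the OD at 6 h and the next morning before committing to the full sampling schedule. Write out a complete Halomonas recipe with NaCl on its own line too, because a supplement to a base recipe is easy to miss.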